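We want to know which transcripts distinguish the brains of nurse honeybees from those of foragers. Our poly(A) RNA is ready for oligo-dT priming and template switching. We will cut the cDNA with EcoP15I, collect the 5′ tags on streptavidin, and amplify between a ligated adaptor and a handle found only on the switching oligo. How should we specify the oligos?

Reads in such libraries can come from byproducts of an unmodified oligo-dT primer, even after bead selection. Suppress these by ordering 5′ biotin-TEG on both the oligo-dT primer and the switching oligo. Labeling only the latter looks more selective, but it leaves those byproducts free to form. Although poly(A) ends will now bind the beads, they lack your unique handle and should fall behind during PCR. Support is limited and the size of the gain is unknown, so search unfiltered trial reads for the primer and its reverse complement.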